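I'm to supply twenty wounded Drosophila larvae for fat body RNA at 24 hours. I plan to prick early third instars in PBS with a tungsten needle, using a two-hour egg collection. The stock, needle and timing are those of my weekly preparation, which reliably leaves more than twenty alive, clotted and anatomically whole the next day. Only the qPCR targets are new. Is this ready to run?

Uneven age is the obvious worry, but a two-hour collection keeps the larvae close enough.

What makes me pause is that I'm opening a pressurized body whose contents must stay put. Soft parts can be driven through even a small hole, and larvae of this age pricked in PBS regularly expel gut and fat body. If I were setting up from scratch, I would puncture under mineral oil and hold them in it on ice for ten minutes, which keeps the organs in for reasons still unknown.

To spoil this job, though, extrusion would have to leave me short of intact animals. Aqueous pricking can yield usable survivors, and this very procedure, with this stock and my hands, already supplies enough at the same time point. Changing the primers can't affect that. I'll prick in PBS as usual.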